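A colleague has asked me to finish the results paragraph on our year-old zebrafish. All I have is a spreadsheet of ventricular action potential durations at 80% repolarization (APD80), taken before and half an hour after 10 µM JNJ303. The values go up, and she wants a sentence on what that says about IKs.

This dose leaves zebrafish Kv7.1/KCNE1 mostly unblocked, so I'm probably looking at an off-target effect. Even "consistent with IKs" would overclaim.

I'll request the traces and subtract the duration at 25% repolarization from APD80, because IKs block should extend that late stretch. I'll also ask for JNJ303 added during stable IKr block with E4031, where an IKs effect should strengthen. I expect neither, though a few hearts could hide something subtle.

For now I'll write, "JNJ303 prolonged APD80, but this prolongation cannot be assigned to IKs."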